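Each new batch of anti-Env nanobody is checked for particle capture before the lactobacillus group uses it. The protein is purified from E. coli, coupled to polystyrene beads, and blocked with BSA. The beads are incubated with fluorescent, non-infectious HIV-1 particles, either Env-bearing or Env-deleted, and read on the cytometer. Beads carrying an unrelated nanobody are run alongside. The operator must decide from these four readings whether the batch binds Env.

Bead fluorescence comes from particles held by the nanobody plus particles adsorbed to the surface. On lactobacilli, there is probably a further contribution from lectins binding producer-cell glycoproteins, which can inflate the Env-deleted control and calls for methyl-α-D-mannopyranoside. These beads carry only purified nanobody and albumin. With no lectins to compete for, the ordinary buffer and subtraction apply.

1. Use PBS with 2% BSA throughout, because albumin limits adsorption to plastic.
2. Match the two stocks by p24, so that unequal particle input cannot masquerade as specificity.
3. Keep bead number, volume and incubation time constant, since each affects the signal per bead.
4. Wash all tubes identically and gate on single beads, because clumps appear brighter.
5. Subtract the Env-deleted reading from the Env-bearing reading for each bead type to estimate Env-dependent binding.
6. Accept the batch if that difference clearly exceeds replicate scatter and the unrelated nanobody shows little difference. The second condition confirms that capture depends on the intended binder.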